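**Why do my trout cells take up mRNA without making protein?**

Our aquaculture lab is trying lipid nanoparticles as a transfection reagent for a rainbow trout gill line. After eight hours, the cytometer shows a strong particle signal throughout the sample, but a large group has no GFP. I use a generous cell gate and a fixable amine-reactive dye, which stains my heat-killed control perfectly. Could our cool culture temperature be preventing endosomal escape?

**Best answer:** Possibly, but first find where the GFP-negative, particle-positive singlets sit on forward versus side scatter. Compare them with untreated cells. Nanoparticles can injure a subset within hours, lowering forward scatter and nearly abolishing expression while the particle signal stays bright.

Your heated control cannot show that the dye detects this injury. With eFluor 450, something like half of such cells can pass as live. That is documented only in HeLa at one dye concentration, so trout cells need their own check.

Take unfixed, nanoparticle-treated cells and add 5 µg/mL propidium iodide plus titrated Annexin V in binding buffer containing calcium. Leave them for 15–30 minutes at room temperature, protected from light, then dilute in binding buffer and acquire with no wash. Sister wells given entirely non-fluorescent particles solve any colour conflicts.

If the silent cells are low in forward scatter and stain positive, call them damaged or dying. If they sit in the main cloud and stay unstained, your temperature idea deserves testing. Either way, give each population's size, uptake and expression so that any toxicity stays visible.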